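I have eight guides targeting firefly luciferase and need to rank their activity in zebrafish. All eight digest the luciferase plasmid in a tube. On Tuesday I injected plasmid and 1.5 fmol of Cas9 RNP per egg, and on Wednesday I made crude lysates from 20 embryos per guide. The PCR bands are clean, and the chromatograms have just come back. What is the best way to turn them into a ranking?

I would reinject before ranking anything, because your lysates include cytoplasmic plasmid. Those copies probably escape editing, and their intact sequence can swamp the indels made in nuclei. Washing cannot remove DNA inside cells, and your tube digests are a poor guide to activity in embryos.

1. Deliver 10 pg of plasmid to the one-cell cytoplasm. Separately, to prevent cutting in the needle, put about 3 fmol of RNP in the yolk, double your current amount.
2. After 24 hours, dechorionate, wash and grind each pool in ice-cold isolation buffer.
3. Collect crude nuclei at 10,000 × g for 8 minutes at 4°C.
4. Resuspend in 200 µL of buffer over 200 µL of 1 M sucrose in PBS, and centrifuge cold at 5,000 × g for 8 minutes. Do this twice, since removing cytoplasm matters most.
5. Extract the pellet's DNA, amplify with backbone primers and rank by TIDE.

The method has had little validation. Include a plasmid carrying a fish target with a proven guide, and expect somewhat less editing there than at the chromosomal copy in the same nuclei.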